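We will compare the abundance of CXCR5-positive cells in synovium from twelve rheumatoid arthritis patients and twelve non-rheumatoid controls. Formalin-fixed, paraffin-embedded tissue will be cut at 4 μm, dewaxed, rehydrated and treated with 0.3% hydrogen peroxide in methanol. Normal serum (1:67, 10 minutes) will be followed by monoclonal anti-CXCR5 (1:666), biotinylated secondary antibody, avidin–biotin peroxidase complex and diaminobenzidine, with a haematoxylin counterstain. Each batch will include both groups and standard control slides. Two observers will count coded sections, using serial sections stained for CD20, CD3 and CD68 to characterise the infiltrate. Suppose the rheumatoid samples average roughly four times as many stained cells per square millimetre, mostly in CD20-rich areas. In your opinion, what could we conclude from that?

The count depends on CXCR5 surviving processing, binding the antibody and producing a brown deposit that can be assigned to a cell. Fixation retains the receptor but can mask its epitope, and no retrieval step is described. Weakly expressing cells may therefore be missed. To create a fourfold difference, though, masking would have to hide about three quarters of the otherwise detectable cells specifically in the controls. That is unlikely with comparable fixation, and mixed batches protect against differences in staining. Receptor internalized after ligand binding remains accessible in a cut section unless it has been degraded.

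At detection, colour could arise without CXCR5, through endogenous peroxidase, endogenous biotin or nonspecific antibody binding in inflamed tissue. The peroxide treatment addresses peroxidase, biotin is seldom prominent in paraffin-embedded synovium without heat retrieval, and processing largely inactivates Fc receptors and rheumatoid factor. Background large enough to explain the result should also appear on the negative control slides. Concentration of the signal in CD20-rich areas fits the known expression of CXCR5 on B cells.

At counting, the deposits become cells per unit area, so a more cellular tissue can score higher without any cell making more receptor. This is a real biological contribution, and it limits the interpretation without invalidating the abundance measurement. Serial sections identify the neighbourhood of the stained cells, but cannot reliably match individual lymphocytes.

Provided the controls behave as expected, the conclusion is that these rheumatoid samples contain roughly four times the density of detectably CXCR5-positive cells, mainly in B-cell-rich infiltrates. Most are probably B cells, perhaps with some follicular helper-like T cells. The result does not establish increased expression per cell or show that CXCR5 caused their recruitment, and assigning lineage cell by cell would require double staining.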